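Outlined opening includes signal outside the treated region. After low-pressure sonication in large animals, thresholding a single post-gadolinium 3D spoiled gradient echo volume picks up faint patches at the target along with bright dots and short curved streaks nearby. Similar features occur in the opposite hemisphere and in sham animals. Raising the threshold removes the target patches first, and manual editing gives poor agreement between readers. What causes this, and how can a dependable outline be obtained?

The dots and streaks are almost certainly blood vessels. Gadolinium and inflow both make blood bright on spoiled gradient echo images, so vessels appear as dots in cross section and streaks in plane, including in shams. They are brighter than a weak opening, so no intensity threshold on that single volume will separate the two.

To outline from one scan, switch to T1-weighted 3D variable flip angle turbo spin echo (SPACE, CUBE or VISTA). Flowing blood loses signal along the echo train, while leaked gadolinium stays bright. At 3 T, start near TR 700 ms and TE 6.4 ms, with a fixed delay after injection. The benefit varies between labs, so run both sequences in a few animals, alternating the order, and check that vessels darken while target patches remain. Slow veins and choroid plexus can stay bright, so inspect foci in three planes.

You can also use timing. Vascular signal peaks early and falls with the blood concentration, whereas leaked contrast accumulates and persists. Acquire a baseline T1 map, then repeat a short 3D sequence before and for 15 to 20 minutes after 0.1 mmol/kg gadolinium, keeping the head and scanner gains fixed. A Patlak fit, with a blood curve from the sagittal sinus, separates leakage (Ktrans) from plasma volume. Outline on the Ktrans map.

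If that is impractical, acquire matched gradient echo volumes before contrast, about a minute afterward, and at 15 to 20 minutes. Register them, make a vessel mask from the early subtraction, and exclude it from the late percentage enhancement map. Subtracting the baseline alone leaves the vessels in.

Whichever you use, fix the rule in advance. A reasonable start is to search around the planned focus and along the beam path, threshold at three standard deviations above the mirrored region, and require a minimum cluster size. Treat gray and white matter separately, since gray enhances more. Tune the rule until shams give nearly zero, then lock it and have readers check only for motion and misregistration.

For existing scans, apply a vesselness filter such as Frangi's to both hemispheres, then subtract the remaining suprathreshold volume in the mirrored region from that at the target. This gives a useful group estimate, though individual outlines will remain approximate.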